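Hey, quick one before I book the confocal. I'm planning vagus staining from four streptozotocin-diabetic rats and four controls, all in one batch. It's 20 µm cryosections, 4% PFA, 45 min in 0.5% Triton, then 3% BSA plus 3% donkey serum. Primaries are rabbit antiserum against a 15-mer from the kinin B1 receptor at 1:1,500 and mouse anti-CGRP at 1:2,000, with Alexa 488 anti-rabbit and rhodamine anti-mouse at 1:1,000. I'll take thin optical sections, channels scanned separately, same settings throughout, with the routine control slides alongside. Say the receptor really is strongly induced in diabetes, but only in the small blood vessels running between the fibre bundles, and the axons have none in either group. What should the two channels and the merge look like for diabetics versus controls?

The receptor and CGRP would be in different structures, and thin optical sections with separate scans should resolve vessels from fibre bundles easily. Could sticky antiserum or secondary paint the axons green anyway? It would have to bind them appreciably at those dilutions after BSA and serum blocking, and ordinary background would show up in both groups and on your control slides. I wouldn't expect it to change the picture.

In the green channel, diabetics should have bright vessel walls between the bundles, appearing as rings in cross-section or short tubes when cut lengthwise. Control vessels should be faint or blank, and axons should stay at background in both groups. In red, both groups should show a subset of thin, sometimes beaded CGRP fibres, possibly somewhat dimmer in diabetics.

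The diabetic merge should therefore show green vessels beside separate red fibres, with essentially no yellow beyond an occasional point where a perivascular fibre touches a vessel wall. The control merge should show red fibres with little or no green.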